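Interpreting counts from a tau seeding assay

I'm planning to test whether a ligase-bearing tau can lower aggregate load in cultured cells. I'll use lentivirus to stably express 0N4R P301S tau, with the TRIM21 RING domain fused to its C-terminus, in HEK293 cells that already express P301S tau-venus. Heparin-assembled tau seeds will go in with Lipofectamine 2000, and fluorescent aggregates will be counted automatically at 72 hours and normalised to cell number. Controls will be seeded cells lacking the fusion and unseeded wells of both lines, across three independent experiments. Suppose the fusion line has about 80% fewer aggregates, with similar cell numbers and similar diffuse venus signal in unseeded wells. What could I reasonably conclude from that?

I'll start with whether the fusion line could simply have less reporter to aggregate. Tau-venus at roughly a micromolar in a two-picolitre cell amounts to about a million molecules. Nucleation and growth depend on that concentration, but a fivefold drop in counts would probably need a noticeable fall in supply. Similar diffuse venus signal argues against that, and similar cell numbers argue against substantial killing or faster dilution by division.

Could anything run out or saturate? Tens of nanomolar tau in 100 microlitres would supply roughly a hundred million monomer equivalents per cell, although only a small fraction enters as productive seed. Both lines receive the same mixture and share a parental background, so a fivefold difference in delivery seems unlikely. If seeding saturated the controls, that would tend to understate the protection. As for timing, ubiquitination and proteasomal turnover take minutes to hours, whereas visible inclusions develop over roughly a day or more. The fusion is already present when seeds arrive, so it has ample time to act, probably while assemblies are still small.

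I also wonder whether the fusion could obstruct fibril growth without using its ligase. Lentiviral expression could put it within a few-fold of the reporter, enough for frequent incorporation. However, it carries the same aggregation-prone tau sequence, with the small RING outside the fibril core, so I would expect it to add substrate more readily than to cap growth. Clustering on fibrils should also activate the TRIM21 RING, which fits the sparing of soluble reporter.

I would conclude that expressing the fusion lowers visible seeded aggregate load by about 80% at 72 hours, without evident loss of cells or soluble tau-venus. Selective degradation of nascent assemblies is the likeliest explanation. Establishing that mechanism would take a ligase-inactive RING fusion at matched expression, and showing clearance of established inclusions would require introducing the fusion after they form.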